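Normalising the membrane lipid PIP2 to its precursor, PI, is meant to cancel differences in sample size. Yet silencing PIP2-making enzymes can, for unexplained reasons, deplete PI too. If both drop by a fifth, nothing appears to happen.

A drug's potency at trapping topoisomerase on broken DNA is summarised by the dose giving half-maximal breakage. A resistant variant can look sensitive because its maximum has shrunk. Each measure conceals a change in its own point of comparison.

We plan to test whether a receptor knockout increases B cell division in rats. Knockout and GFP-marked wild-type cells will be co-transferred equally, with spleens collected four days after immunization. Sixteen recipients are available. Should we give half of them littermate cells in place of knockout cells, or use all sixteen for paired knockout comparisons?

Match the parts:

- PIP2, or breakage at one dose, corresponds to knockout division.
- PI, or maximal breakage, corresponds to partner division.
- Depleted PI, or a shrunken maximum, corresponds to partners losing a competition.

Here a falling comparator would exaggerate the knockout's gain. Mouse B cells lacking HVEM do suppress their partners; whether these rat cells do needs checking. Unlike a maximum, which the raw curve reveals, normal partner behaviour must come from other animals.

Split the rats eight and eight, holding the GFP preparation, ratio, dose and immunization constant. Compare highly divided fractions between knockout and littermate cells, then between the two GFP populations. Attribute even a control-corrected gap to the knockout cells alone only if the GFP confidence interval excludes a meaningful share of it.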